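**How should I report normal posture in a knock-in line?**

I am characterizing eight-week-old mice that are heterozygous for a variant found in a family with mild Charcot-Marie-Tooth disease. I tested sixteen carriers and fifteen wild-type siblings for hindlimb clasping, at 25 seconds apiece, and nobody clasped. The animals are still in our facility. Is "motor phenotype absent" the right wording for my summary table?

Write "no clasping within 25 seconds," and run a full six-minute suspension before you enter anything stronger. Carriers with a mild deficit may look just like their siblings for the opening minute or two and then bring their legs together little by little. Most normal mice remain open for all six, so your test may have ended before the groups diverged.

Get the duration added to your animal protocol. Record each mouse from the abdominal side on a stationary support, with no rest breaks, and abandon the trial if it is distressed. On blinded videos, measure the heel-to-tail-base-to-heel angle every ten seconds, leaving out twists and climbs. That sampling rule is reasonable, though unvalidated. Calculate each animal's mean for 1–2 minutes and for 4–5 minutes, and compare genotypes chiefly on the second.

Support for those exact intervals is limited to one model, so look at a minute-by-minute curve too. Follow up with nerve conduction and rotarod. Even six normal minutes would leave room for undetected neuropathy or onset at an older age.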